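A hasty reader, seeing a protein enter mitochondria poorly after precipitation and unfolding in urea, would blame its targeting sequence. Yet strong sequences can be the ones that suffer, probably because the treatment removes helpers picked up from the extract in which the protein was made. In general, a procedure can undo a loose association, and its absence is then mistaken for a property of the sample.

Consider a worked case.

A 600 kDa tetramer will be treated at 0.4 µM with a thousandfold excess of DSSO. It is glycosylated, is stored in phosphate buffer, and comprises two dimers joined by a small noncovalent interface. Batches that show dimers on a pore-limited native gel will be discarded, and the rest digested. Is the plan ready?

It is not. Electrophoresis corresponds to the urea step, and the dimer contact to the helpers' hold, so the error would be to reject sound material. DSSO treatment can make a complex separate on a native gel although it remains whole in solution. The evidence is narrow, and the explanation, weakening by lysine modification, is untested.

Treat new bands as provisional. Compare treated and untreated protein by size-exclusion chromatography in physiological buffer, and digest the treated peak if it elutes like the control. If other species appear, keep well-resolved tetramer fractions, and discard only when too little remains. Sparse links between dimers may simply reflect their small interface.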